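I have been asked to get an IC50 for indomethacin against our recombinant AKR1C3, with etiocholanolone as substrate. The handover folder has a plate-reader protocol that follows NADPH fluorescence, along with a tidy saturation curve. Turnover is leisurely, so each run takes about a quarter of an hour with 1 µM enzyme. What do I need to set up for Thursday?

I need to book the GC-MS. That saturation curve says nothing about wells containing indomethacin, which dims NADPH fluorescence. Low substrate and inhibition will flatten an already shallow slope, so enzyme-free blanks could fall faster than my reactions. Could I recalibrate NADPH at every dose? No, because a rescaled negative rate is still negative. Extra enzyme would bring me too near a micromolar IC50.

The single diol product has essentially no background, so I will measure that. I will run triplicates with 12 µM NADPH, 7 µM substrate and 0.1–100 µM inhibitor, plus solvent controls and blanks. After about 1000 seconds, provided a pilot shows linearity, I will stop them with cold acetonitrile, add methyltestosterone as internal standard, extract, silylate and quantify against authentic diol.

Blanks should contain no product. Rates are product divided by time, and I will fit percent of control to 100/[1 + ([I]/IC50)^h], with h the slope factor. The evidence for this optical problem is narrow, so I will also record fluorescence before stopping the wells and compare.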